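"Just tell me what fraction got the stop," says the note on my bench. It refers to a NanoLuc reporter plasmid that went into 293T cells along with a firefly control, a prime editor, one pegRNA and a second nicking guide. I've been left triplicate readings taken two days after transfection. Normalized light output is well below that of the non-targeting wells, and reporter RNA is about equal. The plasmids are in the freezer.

I need to sequence the target, because that is where the fraction has to come from. I'll count amplicon reads bearing precisely our edit, divide by everything that aligns, and tally indels apart.

The light readings are likely to flatter us. Merely sending a nickase to the reporter can cost some protein, and non-targeting wells never pay that cost. Equal RNA is compatible with this effect, whose mechanism is unknown. If a tenth of copies were edited and targeting removed another tenth of the signal, I would claim nearly double the truth.

So tomorrow I'll set up three matched arms. N is editor with non-targeting guide, P is editor with both targeting guides, and K is those same two guides with H840A nickase missing the reverse transcriptase. I'll take DNA and luminescence together at 48 hours.

From the normalized signals, 1 − K/N tells me the background, while 1 − P/K estimates what editing contributed. That estimate is unproven, so I'll check it against sequencing in each replicate. If they disagree, I'll answer the note with the sequenced value.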